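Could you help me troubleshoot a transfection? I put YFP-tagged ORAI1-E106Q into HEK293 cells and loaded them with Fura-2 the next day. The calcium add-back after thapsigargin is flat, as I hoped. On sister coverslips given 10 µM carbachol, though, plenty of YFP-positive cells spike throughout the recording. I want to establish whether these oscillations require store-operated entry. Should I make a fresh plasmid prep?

Fura-2 has a detection limit, and influx below it can apparently refill stores well enough to sustain spiking. Your plasmid may be fine: E106Q can flatten the add-back in HEK293 cells while only partly inhibiting oscillations. The remaining influx has been inferred rather than measured, so test for it.

The decisive experiment compares vector, E106Q and zero-entry cells during carbachol stimulation in 2 mM Ca2+. Use ORAI1/2/3 triple knockouts or Gd3+-treated controls for zero entry, and a carbachol dose at which most untreated controls oscillate. Expect the reference to give a few spikes at most. Then apply 5 µM Gd3+ to your spiking transfectants. If they fall silent, they were probably running on residual entry.

Finish Gd3+-free runs with thapsigargin to pair each cell's spiking with its maximal entry. For each coverslip, report oscillating, plateau and nonresponding fractions along with spike frequency, since partial block can convert plateaus into oscillations. E106A should inhibit more strongly at matched expression, but it needs the same controls.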